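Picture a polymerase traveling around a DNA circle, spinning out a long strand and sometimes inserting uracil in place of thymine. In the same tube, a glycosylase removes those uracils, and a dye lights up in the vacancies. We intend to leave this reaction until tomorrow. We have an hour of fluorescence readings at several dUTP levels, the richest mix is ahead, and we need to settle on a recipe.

Would you back the early leader? It will probably lose. Uracil-rich mixes stay ahead for something like 100 minutes, yet given many hours, those below about 2% dUTP end up brighter. Perhaps closely packed dyes quench one another, but that remains unproven. So let the test last as long as the real experiment. Make dUTP 0, 0.5, 1, 2, 10 and 100% of a fixed dUTP plus dTTP pool, subtract the zero, and choose tomorrow. The evidence across templates and dyes is thin, so let your own curves locate the crossover.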